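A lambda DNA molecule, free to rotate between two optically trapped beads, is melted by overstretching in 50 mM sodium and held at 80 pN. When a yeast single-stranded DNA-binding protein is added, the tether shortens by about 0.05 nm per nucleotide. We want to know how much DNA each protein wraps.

Melting leaves one strand taut and its complement attached but slack. A strand's extension per nucleotide is x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), with typical values L = 0.565 nm, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm.

If protein couples the strands, each bears F/2. The tether then shortens by x(80) − x(40) ≈ 0.05 nm/nt, which matches the entire signal without any wrapping.

Before inferring conformation, attach both beads to one strand, digest the other, and repeat at the same force in the same buffer. Shortening that disappears at comparable occupancy depended on the second strand.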